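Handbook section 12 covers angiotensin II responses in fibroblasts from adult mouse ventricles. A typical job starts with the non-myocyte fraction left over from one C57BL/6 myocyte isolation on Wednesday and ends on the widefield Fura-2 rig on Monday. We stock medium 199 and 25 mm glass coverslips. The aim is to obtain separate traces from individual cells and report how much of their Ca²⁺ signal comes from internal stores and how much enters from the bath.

Grow the cells as one small patch above about 300 cells/mm². Scattered cells are easier to outline, but by Monday they become myofibroblast-like, with reduced release and often no detectable entry.

1. On Wednesday, put the fraction into a 25 cm² flask with 10% serum. Replace the medium two hours later to clear unattached material.
2. On Thursday, after 24 hours, lift the cells with about three minutes of trypsin. Wash, count, and adjust to 1,000 cells/µL so that a tiny volume carries enough cells.
3. **Pipette 10 µL onto the middle of a dry coverslip, and do not spread it.** Keep it within about 6 mm, because wetted area determines density. A 5 mm spot gives about 500 cells/mm², whereas the whole coverslip gives about 20.
4. Leave it in a humidified incubator for one to two hours, making sure it stays wet. Only then add 1–2 mL of medium gently, since earlier flooding scatters unattached cells.
5. At least 24 hours before imaging, change to serum-free medium with 0.01% bovine serum albumin to remove serum stimulation.
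6. Count nuclei per area and stain a spare coverslip for α-smooth muscle actin (α-SMA), which should be largely absent. Match density and age between groups so that growth differences do not resemble signaling defects.
7. Record from the interior, because the rim is sparse. Draw small regions within touching cells to keep their signals separate.
8. Validate controls before comparing treatments. Expect a brief peak with 100 nM angiotensin II in Ca²⁺-free solution and a lower plateau when 2 mM Ca²⁺ returns.

The target is approximate and has little independent support. If entry fails, review density and α-SMA, then try several densities. TGF-β weakens responses even in dense patches. Sparse plating may suit projects that deliberately study myofibroblasts.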